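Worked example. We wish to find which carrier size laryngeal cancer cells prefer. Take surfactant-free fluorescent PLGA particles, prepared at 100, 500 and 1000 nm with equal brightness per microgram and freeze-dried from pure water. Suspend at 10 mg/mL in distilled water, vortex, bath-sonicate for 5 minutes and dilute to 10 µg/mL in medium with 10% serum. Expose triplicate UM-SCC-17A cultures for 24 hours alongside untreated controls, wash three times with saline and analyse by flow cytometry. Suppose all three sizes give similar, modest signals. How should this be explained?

Let's sit on the cell's surface and ask what actually arrives. We assume it meets single spheres of 100, 500 or 1000 nm, but those sizes describe the particles as prepared. During freezing, growing ice crowds them into narrow channels, and drying then removes the water between them. With no surfactant coat and no sugar to keep them apart, bare PLGA surfaces stick and can fuse. Five minutes in a sonic bath will break up the cake, but is unlikely to recover single particles, especially at 100 nm. Serum proteins come too late and simply coat the clumps.

Would this be enough to erase a tenfold size difference? We would need most of the mass in each preparation to sit in overlapping, micron-scale aggregates, which is quite likely after unprotected drying. Over the first minutes to hours, our cell has clumps settling onto it, whichever tube we chose. Being epithelial, it engulfs the large ones poorly, and spends the day taking in smaller fragments. Equal brightness per microgram then gives us similar, modest signals.

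Next come the saline washes. Loose clumps leave, but some cling to the membrane, and the cytometer counts them as uptake. That could be a substantial share of a modest signal, although it is secondary here, since correcting it would not restore our three sizes. Untreated controls reveal neither problem.

So our likeliest explanation is that the cells were offered three similarly aggregated suspensions, and we cannot conclude that they lack a size preference. We should size the reconstituted particles in water and medium, using light scattering plus microscopy, against samples that were never dried. Then we repeat with fresh particles, or ones dried with roughly 5 to 10% trehalose or sucrose and shown to redisperse, confirming internalisation by confocal imaging.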